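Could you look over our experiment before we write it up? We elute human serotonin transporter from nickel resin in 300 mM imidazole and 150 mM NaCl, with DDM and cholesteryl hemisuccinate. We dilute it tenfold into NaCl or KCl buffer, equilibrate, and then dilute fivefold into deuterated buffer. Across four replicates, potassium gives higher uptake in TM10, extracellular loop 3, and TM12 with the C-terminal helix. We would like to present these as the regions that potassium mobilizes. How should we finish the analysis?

Repeat the comparison with imidazole removed, and add it back in both salts, before assigning those regions to potassium. Identical carryover cancels only when both states react identically. In this transporter, imidazole has little effect in Na+ but can raise uptake in K+, in TM1b, part of TM5 with loop 3, TM10, and TM12 with the C-terminal helix. Neither extra replicates nor a control in sodium would reveal that.

1. Work out the exposure. Your samples held 30 mM imidazole during equilibration and 6 mM during labeling. The potassium samples also held 15 mM and then 3 mM sodium.
2. Transfer the protein into each target buffer by dialysis or size exclusion. Hold detergent and lipid constant, and check ligand binding afterward.
3. Label independent replicates in four conditions: Na+, K+, Na+ with imidazole, and K+ with imidazole. Reproduce the 30 mM and 6 mM exposures, and match the pH.
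4. For every peptide and labeling time, calculate ΔD = D(K+) − D(Na+), where D is uptake. Then calculate bias = ΔD(with imidazole) − ΔD(without). Its standard error is √Σ(s²/n), summed over all four conditions, with s the standard deviation and n the replicate count.
5. Compare the differences with your own error, looking for agreement at consecutive times. Two-state thresholds of about 0.3–0.5 deuterons are only a rough guide to sensitivity.
6. Assign to potassium whatever persists without imidazole. Anything that disappears on removal and returns on add-back depends on imidazole.

Do not discard a region just because it appears above. Real potassium effects can overlap with the artifact, particularly in loop 3 and the intracellular end of TM12. The evidence is limited to this protein in detergent and supplies no mechanism or safe concentration. If you must write now, report the uptake changes alongside the residual concentrations and leave their cause open.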